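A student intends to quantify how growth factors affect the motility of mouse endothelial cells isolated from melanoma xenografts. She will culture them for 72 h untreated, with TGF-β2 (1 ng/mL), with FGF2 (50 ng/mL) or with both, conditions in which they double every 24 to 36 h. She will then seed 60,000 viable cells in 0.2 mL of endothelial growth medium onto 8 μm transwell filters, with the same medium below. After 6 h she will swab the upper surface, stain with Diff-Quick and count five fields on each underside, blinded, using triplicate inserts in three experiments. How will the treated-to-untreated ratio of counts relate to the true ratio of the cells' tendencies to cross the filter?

The obvious reading is that the ratio of counts estimates the ratio of crossing tendencies. Every insert receives the same number of viable cells, has the same time for them to cross, and is counted in the same way. If a treatment makes cells twice as likely to cross, about twice as many should appear underneath.

Proliferation could undo this, since FGF2 and TGF-β2 can alter endothelial division, and a faster-growing population would put more cells on the underside without being more motile. However, any difference in growth during the 72 h pretreatment is removed when she counts the cells and seeds 60,000 per insert. Only division during the 6 h assay can contribute.

With a doubling time of 24 h, cell number rises over 6 h by a factor of 2^(6/24), or about 1.19. With a doubling time of 36 h, it rises by 2^(6/36), or about 1.12. Most of this growth is shared and cancels in the ratio. Even if treated and untreated cells sit at opposite ends of the range, the distortion is only 1.19/1.12, or roughly 6%, in favour of the faster-growing group. A true ratio of 2.0 would then read as roughly 1.9 to 2.1. The actual distortion is probably smaller, because freshly detached cells take time to settle and resume dividing. It is also less than the usual scatter between replicate inserts, so division could neither create nor conceal a substantial change in motility.

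With the same medium on both sides, there is no imposed gradient, and the assay measures the cells' own tendency to cross after pretreatment, which is what she wants. Blinded counting and replication across three experiments make that comparison sound.

The obvious reading therefore holds. The treated-to-untreated ratio of counts will closely approximate the true ratio of crossing tendencies, within ordinary sampling error.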